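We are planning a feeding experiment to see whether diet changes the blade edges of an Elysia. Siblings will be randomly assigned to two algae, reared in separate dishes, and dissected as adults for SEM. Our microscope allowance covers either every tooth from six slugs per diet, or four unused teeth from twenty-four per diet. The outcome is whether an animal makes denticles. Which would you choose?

Inherited differences between groups would be the usual objection, but randomly assigning siblings takes care of that.

The choice turns on whether an individual's serial parts are interchangeable. Subsampling is economical when they are. When they aren't, a patchy trait is missed in some individuals and looks universal in others. Four unused teeth could thus label a denticle-making slug as smooth, or conceal that it makes both forms. You might describe a switch between two kinds of animal when each carries a mixture, and you would have no record of position with which to notice.

I would take the six complete radulae, and treat the experiment as exploratory. An individual Elysia can bear smooth and denticulate teeth together, with denticles in the descending limb even when the active tooth has none. Nobody knows why, or whether unused teeth alone are a reliable guide.

Lay each radula on its side, number the teeth in both directions from the active one, and scan every accessible, fully formed edge. Tilt on those that look smooth, and exclude any that are broken, dirty or hidden. For each limb, report denticulate teeth out of scorable teeth, keeping the slug as your replicate. If the states are scattered within animals, report that with the cause left open, and don't use a single tooth's edge as a marker of diet.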